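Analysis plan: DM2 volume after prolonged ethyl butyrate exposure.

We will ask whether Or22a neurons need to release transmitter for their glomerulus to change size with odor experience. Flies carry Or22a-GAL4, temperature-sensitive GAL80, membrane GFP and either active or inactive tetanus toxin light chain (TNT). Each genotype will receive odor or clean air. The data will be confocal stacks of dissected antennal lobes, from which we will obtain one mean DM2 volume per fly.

The result depends most on limiting toxin exposure. Even when restricted to adults, TNT can damage axons, and both youth and strong expression make this worse. Ten days at 30°C could shrink the labeled volume or conceal growth, which we would misread as a requirement for transmission. The inactive control cannot distinguish the two, since both need active toxin.

1. We will rear all groups at 17°C and hold them there for eight days after eclosion to make their axons less vulnerable.
2. We will induce at 27.5°C for four days, deliver odor or air during those days, and dissect on day 12. Both genotypes will follow this calendar. Any extension will need separate validation.
3. Before the main experiment, we will pilot a few ages, temperatures and durations around these values. They rest on practical experience with one neuron class and may leave some damage.
4. A scorer blind to condition will record beading, fragmentation and axon loss before any volume is measured. Damage will prompt older flies, cooler induction or fewer warm days.
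5. We will image odor responses in DM2 projection neurons, because weak induction may spare some transmission. We will adopt the mildest condition that blocks output.
6. For the odor effect, we will divide each volume by the median of air-exposed flies of the same genotype and compare these ratios between genotypes. For silencing alone, we will compare raw volumes in the air groups, since normalization removes baseline differences.

Conclusions will refer to TNT-sensitive release, which can include neuropeptides as well as acetylcholine. Glomeruli can still grow with odor exposure at this age, but our design will say nothing about plasticity limited to the first days of adult life.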